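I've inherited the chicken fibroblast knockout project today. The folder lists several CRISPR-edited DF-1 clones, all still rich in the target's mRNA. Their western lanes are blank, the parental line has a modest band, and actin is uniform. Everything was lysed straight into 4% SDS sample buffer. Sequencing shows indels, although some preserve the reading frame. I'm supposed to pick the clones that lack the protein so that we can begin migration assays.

What would a clone with a little remaining protein look like here? It might look just like these. The parental band is only modest, and I can't assume SDS recovers all the target. Uniform actin only reassures me about loading.

RGC-32 can look absent from B cells until the sample buffer contains 300 mM NaCl. That's qualitative evidence about one protein, and the idea that salt breaks surviving ionic contacts is untested. Still, checking is cheaper than building a project on a false knockout.

I'll make two batches of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, I'll swap 0.6 mL of water per 10 mL for 5 M NaCl. KCl is out because it would precipitate the detergent.

I need exponentially growing cultures of every clone and the parent. Each gets two cold PBS washes before I split it into equal pellets, one per buffer, at roughly 50 µL per million cells. I'll keep sonication and heating the same and put equal cell equivalents on one blot. Salty lanes may spread, so I'll box whole bands on an unsaturated image and divide by actin.

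If salt reproducibly brings up a band, even just the parent's, it becomes my buffer for every sample. I'll confirm identity by knockdown, then vary the salt and re-extract any insoluble residue to see what I'm still missing. A clone with a specific band comes off the knockout list.

If the buffers agree, I'll keep the old one and write "not detected under either condition," favoring clones with frameshifts in every allele.

Explaining any residual protein's scarcity can wait. That would take proteasome inhibition and a cycloheximide chase in the better buffer, with a short-lived control and cells that are still healthy.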